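Dear student,

A growth assay is supposed to tell us which cancer cell lines a drug can restrain. With inhibitors of the enzyme MTAP, one line responds within six days, while others look untouched until nearer twelve, possibly because they compensate at first by making more enzyme. Stop when the first responds, and you misclassify the rest. Any comparison timed by its quickest member can turn a difference in speed into an apparent difference in ability. I thought of this on reading your outline.

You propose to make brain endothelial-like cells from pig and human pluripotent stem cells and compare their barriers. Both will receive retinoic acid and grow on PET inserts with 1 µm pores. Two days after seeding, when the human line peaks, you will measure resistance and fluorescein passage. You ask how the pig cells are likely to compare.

Your human line is the early responder that sets the clock, and the pig cells are the ones whose pace you haven't established. If they are slower, they will look leakier than they can become, and you may report a species difference in tightness that is really one of timing.

I don't know that they are, but there is a close precedent. Cells made from mouse embryonic stem cells give roughly 140 Ω·cm² on day 3 and 350–400 by day 7, for reasons that remain unexplained. They have to be fed daily and assayed on their plateau.

Please find the pig cells' own plateau first. Try collagen IV/fibronectin, which gives the mouse cells over twice the resistance of laminin-511. Change medium and measure resistance daily for at least eleven days, continuing if it still rises. Then test fluorescein in each species at its own best time.

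With best wishes.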